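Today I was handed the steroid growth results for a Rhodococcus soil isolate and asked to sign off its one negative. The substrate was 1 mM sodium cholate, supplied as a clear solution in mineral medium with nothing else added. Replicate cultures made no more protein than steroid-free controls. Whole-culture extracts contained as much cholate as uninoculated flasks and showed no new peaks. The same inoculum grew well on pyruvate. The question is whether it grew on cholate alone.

I will record that growth on cholate alone was not detected under these conditions. With an actinobacterium on cholesterol or testosterone, I would first try methyl-β-cyclodextrin and tyloxapol separately, because a capable strain can fail on a poorly soluble steroid without the right carrier. Here the substrate is a water-soluble salt that was already fully dissolved, so I have no reason to suspect delivery. The inoculum was viable, and the protein and chemical measurements agree. I can sign this off without setting up any carrier flasks.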